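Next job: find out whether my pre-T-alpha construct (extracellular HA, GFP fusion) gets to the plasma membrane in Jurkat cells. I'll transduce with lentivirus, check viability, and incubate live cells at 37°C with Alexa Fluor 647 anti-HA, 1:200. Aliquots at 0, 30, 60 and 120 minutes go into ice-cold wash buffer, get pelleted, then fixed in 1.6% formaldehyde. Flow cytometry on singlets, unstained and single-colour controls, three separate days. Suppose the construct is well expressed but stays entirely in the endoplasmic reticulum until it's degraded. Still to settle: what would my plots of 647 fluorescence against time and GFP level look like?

The plots should be essentially flat. The 647 signal will sit near background at 0 minutes and creep up only slightly by 120 minutes. Against GFP, the cells will form a horizontal band, with the brightest GFP cells carrying about as much 647 as the GFP-negative ones.

The reason is access. In the ER, the HA tag faces the lumen, and an antibody in the medium cannot cross the membranes of a live cell to reach it. If the protein never visits the surface, it never picks up antibody, however much is made. GFP reports the protein wherever it is, so it can still be bright. Free antibody is washed away before fixation, so any leakiness caused by formaldehyde won't expose the ER pool to staining.

Could two hours at 37°C let the cells drink enough antibody to mimic surface delivery? They will take up some by pinocytosis, but the volume is tiny and the antibody is dilute. It also goes to endosomes and lysosomes, which gives it no useful access to the ER. To mislead me, uptake would have to rise substantially with construct expression, whereas pinocytosis should be much the same in GFP-positive and GFP-negative cells. It will lift the whole band a little without tilting it. Any GFP-negative cells in the same tube give me that baseline at each time point.

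If I plot median 647 against time for negative, low and high GFP gates, I should therefore get nearly overlapping, shallow lines on all three days. A construct that reached the surface, even briefly before being internalised, would instead collect antibody over time, and those lines would fan out in order of GFP level. With complete ER retention, they stay together.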